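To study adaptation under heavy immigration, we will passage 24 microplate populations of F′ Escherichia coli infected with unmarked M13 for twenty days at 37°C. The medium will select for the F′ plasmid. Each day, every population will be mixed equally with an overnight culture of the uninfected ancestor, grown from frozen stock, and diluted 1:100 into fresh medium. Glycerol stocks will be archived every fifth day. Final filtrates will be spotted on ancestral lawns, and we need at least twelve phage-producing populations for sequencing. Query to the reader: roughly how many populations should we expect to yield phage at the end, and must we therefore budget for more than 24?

Serial transfer maintains a phage when replication between transfers replaces what dilution removes. For a lytic phage, this requires a continuing supply of susceptible cells. M13 has an additional route, since infected cells survive, divide and keep secreting particles. Here, equal mixing followed by 1:100 dilution reduces the resident phage 200-fold, while the bacteria regrow about 100-fold. Inheritance alone would therefore at least halve the infected fraction daily, leaving about one millionth after twenty days. Persistence depends on infecting the immigrants.

That requires F pili and enough free phage. Selection retains F′, and 37°C supports pilus production. Overnight cells are poorly piliated, but recover during growth in fresh medium. Whole culture is transferred, so free particles travel with the cells. Even a modest M13 titre of 10¹⁰ per millilitre leaves 5 × 10⁷ after transfer, comparable to the starting cell density, and secretion quickly adds more. Horizontal spread should comfortably cover the daily loss.

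Host resistance could interrupt this cycle, because selecting for the plasmid does not guarantee functional pili. However, resistant lineages are also halved daily by immigration, and need roughly a twofold advantage per cycle merely to hold their frequency. Even if they achieve it, half of each inoculum remains susceptible, since the frozen ancestor cannot coevolve. Defective interfering phage could accumulate at high multiplicity and depress titres, but their dependence on intact helpers makes fluctuation more likely than extinction across most wells.

Detection needs no marker. M13 produces turbid zones by slowing lawn growth, and daily immigration keeps selecting for infection of the very host used in the assay. Missing the target would require thirteen populations to fail, and none of these mechanisms makes that likely.

Expect nearly all populations, roughly 22 to 24, to yield phage. The exact count is a reasoned estimate, but obtaining at least twelve is very likely. Proceed with the 24 planned.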